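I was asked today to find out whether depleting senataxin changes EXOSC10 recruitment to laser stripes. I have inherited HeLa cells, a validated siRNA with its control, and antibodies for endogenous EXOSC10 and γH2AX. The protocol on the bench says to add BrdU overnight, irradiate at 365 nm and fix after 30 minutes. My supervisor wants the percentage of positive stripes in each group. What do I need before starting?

A stripe gets counted when enough free protein gathers there to stand out. EXOSC10 is mostly nucleolar, so even my control could look negative despite real recruitment. I need to release it first. Both siRNA groups will get 40 nM actinomycin D for the hour before irradiation, and I will check in undamaged cells that their nucleoli lose signal equally. That dose mainly targets RNA polymerase I. I must resist using more, because blocking polymerase II would impair recruitment and could hide any effect of the knockdown.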